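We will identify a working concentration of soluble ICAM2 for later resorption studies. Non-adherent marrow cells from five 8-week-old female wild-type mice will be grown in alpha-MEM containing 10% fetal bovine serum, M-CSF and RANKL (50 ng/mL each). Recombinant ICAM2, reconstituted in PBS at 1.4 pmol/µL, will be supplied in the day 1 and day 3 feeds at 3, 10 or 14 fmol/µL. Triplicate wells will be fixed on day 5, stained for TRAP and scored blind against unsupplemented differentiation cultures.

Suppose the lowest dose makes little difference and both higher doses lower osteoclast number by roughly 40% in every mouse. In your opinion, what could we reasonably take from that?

Treated wells differ from unsupplemented cultures in receiving both the protein preparation and its PBS, so any vehicle effect would not cancel. The stock is 1,400 fmol/µL, which makes the three doses about 0.2%, 0.7% and 1% of the medium by volume. To explain the result, replacing less than a hundredth of the medium with physiological saline would have to remove 40% of the osteoclasts. That only lowers RANKL and M-CSF from 50 to about 49.5 ng/mL, with negligible change in pH or osmolarity, so it is not a credible explanation.

The preparation could also carry endotoxin, which can suppress differentiation of early precursors. The effective doses are 10 and 14 nM, or roughly 0.3 to 0.8 µg/mL depending on the construct. At a typical low-endotoxin specification of under 0.1 EU/µg, this would add less than roughly 0.01 ng/mL, which is unlikely to cause such a large fall. The lot certificate can confirm the grade, and nothing described suggests contamination.

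The reasonable reading is that soluble ICAM2 reduces osteoclast formation under these conditions, consistently across mice, with the effect emerging between 3 and 10 fmol/µL. A working concentration of 10 fmol/µL is sensible, as the lowest effective dose tested. The two higher doses are too close together to establish that 40% is the maximum effect, and counts alone do not distinguish reduced differentiation, fusion or survival. In the later studies, resorption should be related to osteoclast number, or ICAM2 added to mature cells, to separate fewer osteoclasts from less active ones.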